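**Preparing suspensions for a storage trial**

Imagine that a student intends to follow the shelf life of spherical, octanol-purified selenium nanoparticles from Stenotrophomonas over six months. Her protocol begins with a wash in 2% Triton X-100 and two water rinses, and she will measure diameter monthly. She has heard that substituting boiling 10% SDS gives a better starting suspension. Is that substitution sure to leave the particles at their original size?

It is not. Triton can indeed aggregate these particles more than boiling SDS does, while stripping less of their cap. SDS outcomes, however, vary from one laboratory to another. With a single strain, diameter may hold or may climb in steps as cap comes away, by about half after 30 minutes of boiling. The discrepancy is unexplained. Even at constant diameter, SDS usually weakens the negative zeta potential and can broaden the size distribution.

She should therefore test the wash before storing anything. One portion stays untreated, and three receive water, Triton (27°C, 20 minutes) or SDS (100°C, 30 minutes), followed by identical rinses. For each, she measures diameter, polydispersity and zeta potential in water, and looks for aggregates in several electron microscope fields. She separately assays the pelleted particles for protein, carbohydrate and lipid per milligram of dry mass.

If water alone enlarges the particles, the first thing to adjust is pelleting and resuspension. A detergent that worsens the readings further should be modified or omitted. She then starts the trial with a wash that passes, using its measurements as day zero.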